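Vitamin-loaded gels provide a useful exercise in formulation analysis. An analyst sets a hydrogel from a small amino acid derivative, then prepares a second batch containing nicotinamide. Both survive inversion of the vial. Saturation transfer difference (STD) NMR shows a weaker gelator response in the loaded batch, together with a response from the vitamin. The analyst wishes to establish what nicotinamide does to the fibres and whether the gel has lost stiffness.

By analogy with proteins, one might infer displacement and softening. Fibres, however, have no fixed binding capacity. An exchanging guest may co-assemble with them, and gelator STD can decrease through either slower release or an enlarged dissolved pool. Its direction therefore cannot predict stiffness.

Two measurements make it interpretable. First, compare equilibrated gels of equal gelator content by fully relaxed proton NMR with a coaxial standard. The solid fraction equals 1 − (visible concentration/total concentration). Second, seek rigid vitamin by carbon-13 cross-polarisation magic angle spinning (CP/MAS), using hydrated samples to avoid precipitation.

Vitamin STD accompanied by broad CP/MAS peaks supports incorporation, and stiffening becomes plausible if solid gelator has also increased. Faint STD without such peaks suggests surface association, which may leave the modulus unaltered. An additive giving neither signal is probably dissolved, and softening is expected if dissolved gelator rises. Sharp peaks of the pure vitamin with additional diffraction reflections identify a separate crystalline phase.

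The evidence behind these assignments is limited, so verify them rheologically, allowing that changes of about 10% may be scatter.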